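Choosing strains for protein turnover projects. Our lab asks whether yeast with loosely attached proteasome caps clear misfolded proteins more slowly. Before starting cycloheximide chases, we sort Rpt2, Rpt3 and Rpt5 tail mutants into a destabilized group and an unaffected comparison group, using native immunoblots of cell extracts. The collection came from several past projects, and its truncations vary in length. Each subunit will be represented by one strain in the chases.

1. Confirm by sequencing that each representative lacks all three HbYX residues, and rebuild any that does not. This choice matters most. Removing just the last residue sensitizes Rpt3 and Rpt5 mutants to the chaperone Nas6, but leaves Rpt2 looking unaffected. Rpt2's weaker role emerges with the full deletion, so a shorter truncation could put that tail in the wrong group and distort the turnover comparison.

2. Do not retain a milder allele to protect yield. All three full deletions are viable and supply adequate 26S. If a preparation is poor, consider deleting NAS6, which restores 26S in Rpt3 docking mutants.

3. Lyse mutants and wild type with 1 mM ATP and 5 mM magnesium chloride. Avoid ATPγS here, as it almost abolishes the response.

4. Treat aliquots with 0, 0.1 and 1 µM Nas6, because weakened particles may remain intact until challenged. Raise the dose for marginal responses. Wild type withstands 10 µM.

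5. Probe native blots for regulatory and core particles. Call a strain destabilized when doubly capped proteasomes decline and free regulatory particle accumulates relative to its own untreated aliquot. Activity overlays alone can confuse dissociation with defective gate opening.

6. Verify specificity. An Rpt3 or Rpt5 mutant should respond strongly, prior incubation with ATPγS should protect, and Rpn14 should be inert. Never use Hsm3 as the negative control, since it dissociates normal proteasomes.

7. Score high-temperature growth during Nas6 overexpression to check the assignment in living cells.

8. Record the limits before starting chases. Label nonresponders "Nas6-resistant," since their docking may still be abnormal. Support for the Rpt2 allele difference is qualitative, so run both lengths together if available. The assay does not distinguish prying particles apart from trapping released caps, and the three-residue rule is not established for other tails or species.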